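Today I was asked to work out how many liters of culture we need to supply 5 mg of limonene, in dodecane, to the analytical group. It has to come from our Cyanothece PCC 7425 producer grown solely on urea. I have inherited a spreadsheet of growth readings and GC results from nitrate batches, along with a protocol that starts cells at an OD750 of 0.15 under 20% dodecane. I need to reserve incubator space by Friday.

The natural first move is to divide 5 mg by the spreadsheet titer and run the old protocol with urea swapped in. But that assumes both the yield and the solvent tolerance carry over. Dodecane hardly bothers this strain on nitrate, yet it inhibits thin cultures on urea. I would be protecting what is probably a trace of early limonene at the expense of the cells that must make the rest.

So I will plan on adding the overlay at 72 hours, and size the batch from a pilot.

First, I will make nitrogen-free BG-11 with 3.8 mM sodium carbonate, 9.5 mM sodium bicarbonate and 2.9 mM calcium chloride. After two nitrate-free washes, the cells go in at an OD750 of 0.15, at 30°C and about 19 µmol photons/m²/s. They get 1 mM urea then and roughly every four days.

Next, I need triplicates with dodecane from the start, from 72 hours onward, and never. A matching set gets 2 mM nitrate per 1 mM urea. The delay is only thinly supported, so I want to see its benefit here.

Then I will divide each overlaid culture's growth by that of its solvent-free counterpart. Otherwise I could blame urea for damage done by dodecane. If the delayed flasks still lag, I will try a later addition or a heavier inoculum.

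Finally, I will multiply overlay concentration by remaining overlay volume, add what sampling removed, and divide by culture volume. The best urea titer sets the timing, and 5 mg divided by that titer sets the volume.

For Friday, I can only estimate. Nitrate typically gives 0.6–1.0 mg/L in two to three weeks, and urea with the delay gives about half at best. That means at least 10–17 L before handling losses. I will reserve extra space and confirm the volume after the pilot.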